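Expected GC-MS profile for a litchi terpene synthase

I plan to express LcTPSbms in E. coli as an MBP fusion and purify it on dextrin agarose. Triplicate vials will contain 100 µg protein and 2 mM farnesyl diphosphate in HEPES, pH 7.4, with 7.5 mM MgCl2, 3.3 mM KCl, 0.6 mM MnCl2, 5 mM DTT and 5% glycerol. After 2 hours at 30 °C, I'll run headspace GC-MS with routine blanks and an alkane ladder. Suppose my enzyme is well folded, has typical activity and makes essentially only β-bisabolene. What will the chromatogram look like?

My first question is what the enzyme vials contain that a routine blank lacks. MBP has no terpene synthase activity, and ordinary E. coli has no sesquiterpene cyclase to co-purify. Bacterial phosphatases could carry over and release farnesol, which a protein-free blank wouldn't reproduce. However, affinity purification should leave little of them, and farnesol enters the headspace poorly at 30 °C, elutes much later and has a different spectrum. I wouldn't mistake it for bisabolene.

I also wonder about metal-assisted breakdown of farnesyl diphosphate, especially with manganese and 2 mM substrate. This gives mainly nerolidol and farnesol, with traces of hydrocarbons. A substrate-containing blank should match that background reasonably well, perhaps overstating it because the enzyme consumes substrate. To confuse the profile, breakdown would have to rival catalysis. At a rough 0.01 to 0.1 turnovers per second, about a nanomole of enzyme could make tens to hundreds of nanomoles of product, while two hours at pH 7.4 should yield far less spontaneous hydrocarbon.

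I therefore expect one dominant β-bisabolene peak in all three vials, essentially absent from the blanks. It should survive normal injection intact, with a retention index of roughly 1505 to 1510 on a DB-5-type column. Its spectrum should show a molecular ion at m/z 204, strong ions at 69, 93 and 41, and smaller ones at 109, 119 and 161. Traces of nerolidol, farnesol or siloxanes may also appear. An authentic standard would confirm the isomer, although assigning the enantiomer would require a chiral column.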